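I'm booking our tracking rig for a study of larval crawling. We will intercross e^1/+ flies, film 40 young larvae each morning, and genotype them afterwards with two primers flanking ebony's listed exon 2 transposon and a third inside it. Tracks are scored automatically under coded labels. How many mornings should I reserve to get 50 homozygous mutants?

Observer bias is already dealt with by your coded, automatic scoring. What your booking does depend on is an insertion taken on trust. If mutant chromosomes don't match their annotation, they may still supply the band meant to identify normal ones. Your homozygotes would then resemble heterozygotes if the junction amplifies, or wild type if it doesn't. Five mornings should yield about 50, yet you might recognise none.

Hold the booking until you have run the flanking pair on dark homozygous adults. In some e^1 stocks it gives a wild-type-sized product. This is unexplained and not every lab's experience, but if you see it, the third primer cannot rescue the assay.

In that case move to e^11, which lacks about 500 bp and detectable Ebony protein. Locate its breakpoints and design primers outside them, giving perhaps 900 bp for wild type and 400 bp for the mutant. Once known heterozygous larvae show both bands and a trial intercross approaches 1:2:1, reserve six mornings to allow some margin.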